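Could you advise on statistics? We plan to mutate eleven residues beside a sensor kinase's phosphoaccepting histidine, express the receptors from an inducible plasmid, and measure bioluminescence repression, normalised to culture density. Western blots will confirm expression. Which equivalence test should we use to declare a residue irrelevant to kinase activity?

Before choosing one, consider that you are measuring a consequence of the activity you care about. When a consequence needs only some of that activity, the rest can vanish silently. Old mice can produce nearly youthful ear emissions despite losing many of the hair cells responsible, possibly because the survivors suffice.

Your cells can likewise stay fully dark with a severely impaired kinase. A test could correctly find equivalent light, and you would wrongly dismiss the residue, normal blot and all.

Apply the statistics to autophosphorylation. Purify the variants and measure [γ-32P]ATP labelling per protein within wild type's linear range, at least three times. Estimate each mutant-to-wild-type slope ratio with a confidence interval. Set a cutoff outside wild-type variation, perhaps one half, and leave unresolved any mutant whose interval spans it.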